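# When a disulfide-linked dimer smears on a nonreducing gel

Leaving out reductant to preserve a membrane protein's disulfide-linked dimer can make a Western blot hard to interpret. In cell lysates, the C-terminal fragment of the p75 neurotrophin receptor (p75-CTF) can run as a heavy smear with little monomer when the SDS sample buffer contains no reductant. Including 1% β-mercaptoethanol appears to clear the smear while retaining dimer, although how much of the dimer survives isn't established.

The dimer band depends on a disulfide at transmembrane Cys257. It accumulates when γ-secretase cleavage is inhibited overnight and is absent from the C257A mutant, which lacks that cysteine. The natural choice is therefore to avoid reductant entirely. But a faint monomer band in a smeared lane need not mean that the cells contained little monomer, and adding some reductant need not mean losing the dimer.

One possible reason for the smear is that unreduced p75-CTF is trapped in large aggregates, which deplete the monomer band. Alternatively, any monomer gained at 1% could come from breaking real dimers or disulfide links to other proteins. The first could make reductant-free samples understate monomer, whereas the second would make 1% samples overstate it. Neither lane should be read as giving the true proportions in cells.

For p75-CTF samples that smear:

- Use sample buffer with 1% β-mercaptoethanol as a workable condition, and 5% for reduced samples. Treat 1% as a starting point, since it isn't established whether that means before or after mixing with lysate. The margin may be narrow, because 2× buffer containing 2% is also used to reduce immunoprecipitated samples.
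- Compare equal, identically heated aliquots of one dimer-containing lysate at 0% and 1% final β-mercaptoethanol on one gel, spacing the lanes apart because reductant diffuses. Look for less smear without a weaker dimer band, which runs near 50 kDa. That result shows that the condition is usable, not that every dimer survived.
- Compare dimer-to-monomer ratios only between identically prepared samples, and report the final reductant concentration.

It isn't established that this works across buffers, heating conditions and expression levels, or for other proteins, whose disulfides may break at 1%. By default, keep reductant-free buffer for nonreducing gels of other proteins and of any sample that runs cleanly. When p75-CTF smears, start with 1% β-mercaptoethanol and treat the band ratios as relative.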